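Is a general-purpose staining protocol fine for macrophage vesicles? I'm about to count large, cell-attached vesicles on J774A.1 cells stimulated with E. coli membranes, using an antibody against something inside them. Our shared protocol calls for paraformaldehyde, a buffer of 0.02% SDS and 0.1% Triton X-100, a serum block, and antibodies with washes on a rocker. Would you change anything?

Yes, cut the detergent drastically. These vesicles come away from fixed cells at only 0.01% SDS plus 0.004% Triton, and your buffer exceeds both. Use 0.0015% SDS plus 0.0006% Triton in PBS instead, for 8 minutes at room temperature. That is enough to stain them, and many stay in place.

Skip the rocker too, and add detergent-free washes slowly, away from the cells. You will still lose a good number along the way, so treat all samples alike and read each count as a floor on the true number.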